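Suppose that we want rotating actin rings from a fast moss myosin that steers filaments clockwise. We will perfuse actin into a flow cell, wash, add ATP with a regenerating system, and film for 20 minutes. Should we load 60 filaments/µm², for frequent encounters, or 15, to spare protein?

ATP exhaustion is the obvious worry, but the regenerating system covers that. More doubtful is the assumption that increasing a necessary input keeps increasing the product. Strong drive often favours a competing outcome, so yield peaks midway. In expansion microscopy, cells must be anchored to a swelling gel, yet prolonged anchoring leaves dense structures under-expanded, probably through overfixation.

Here the input is actin, and the competing outcome is streaming along the perfusion direction. Heavy loading could make a capable motor seem unable to form rings.

With one fast plant myosin, rings mature in about ten minutes at 15 filaments/µm², near the onset of collective motion. Extra actin delays and suppresses them well before the surface fills, apparently by stabilising streams. For the moss motor this is only a suspicion, so start at 15 and check against one denser chamber, counting rings at 10 and 20 minutes. Lower the density if streams persist, and raise it if filaments only circle independently.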